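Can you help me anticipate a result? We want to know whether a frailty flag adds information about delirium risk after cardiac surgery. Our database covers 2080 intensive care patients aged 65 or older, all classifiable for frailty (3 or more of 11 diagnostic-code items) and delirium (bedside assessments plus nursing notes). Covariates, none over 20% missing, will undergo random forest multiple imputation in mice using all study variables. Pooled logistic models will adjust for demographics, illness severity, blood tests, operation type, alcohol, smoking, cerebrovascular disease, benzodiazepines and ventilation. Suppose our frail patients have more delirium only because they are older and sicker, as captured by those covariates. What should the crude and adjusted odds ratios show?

I'm picturing age and illness each raising the chances of both frailty and delirium, with no further link between the two. A crude comparison credits frailty with their effects, whereas a comparison between patients of similar age and illness leaves it nothing to explain.

My first hesitation is the flag itself. Eleven-item frailty indices commonly include impaired sensorium and cerebrovascular items. If postoperative delirium codes counted towards the flag, the outcome would leak into the exposure and survive adjustment. That is worth checking in the real code list, but your supposition that the covariates explain the whole excess excludes it. Overlap with the cerebrovascular covariate should only cost some precision, since many other items determine the flag.

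I also wonder whether adjustment could be incomplete because of imputation or a poorly fitted age or severity curve. With frailty and delirium complete, no covariate over 20% missing and all variables in the imputation, I'd expect little residual confounding, provided missingness is reasonably explained by the recorded data. Including delirium in the imputation is correct, as it preserves the covariates' relationships with the outcome. A sizeable false association would need a strong confounder to be badly imputed or modelled, and nothing here points to that.

I therefore expect a crude odds ratio above 1 and a pooled adjusted odds ratio close to 1, with a confidence interval that will usually include 1. The crude value depends on how much older and sicker the frail patients are. If roughly 30% are frail and 20% develop delirium, an adjusted estimate of 1.0 would have an interval of roughly 0.8 to 1.3. The flag would mark higher risk when used alone, but would add essentially no information once those covariates are known.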